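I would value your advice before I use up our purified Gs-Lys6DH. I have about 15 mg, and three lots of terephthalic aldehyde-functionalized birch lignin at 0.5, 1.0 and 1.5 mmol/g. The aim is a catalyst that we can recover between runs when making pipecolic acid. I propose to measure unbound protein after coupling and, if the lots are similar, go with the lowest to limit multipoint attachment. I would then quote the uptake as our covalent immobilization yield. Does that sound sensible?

A quick uptake comparison would declare all three lots successful and steer you to the worst one. Gs-Lys6DH binds almost completely across this range, but dense lignin gives roughly thirty times the activity of sparse lignin. Your covalent yield would also be unsupported, because lignin can adsorb most of the enzyme reversibly even with its aldehydes quenched.

Work with the 1.5 mmol/g lot and coat it with polyethyleneimine (PEI), which gives two- to threefold more activity again.

1. Incubate 0.5 g lignin for 16 h in 5 mL branched 60 kDa PEI, made up at 10 mg/mL in 100 mM bicarbonate, pH 10.

2. Filter, treat with 5 mL of 1 mg/mL sodium borohydride for 1 h, and wash.

3. Prepare the enzyme at 0.5 mg/mL in 10 mM phosphate, pH 8, and measure its activity. Add 5 mL to the solid and mix for 1 h at 25 °C.

4. Wash the solid and measure NADH formation by a weighed portion with lysine and NAD+. Scale up to the whole batch and divide by the units you added. Quote this recovered activity as your result, and expect it to be lower than on a conventional support.

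PEI holds the enzyme reversibly. Should you later need a covalent version, shake 0.5 g of the same lot, uncoated, with 5 mL enzyme (0.5 mg/mL in 100 mM sodium carbonate, pH 10) for 3 h at 25 °C, then filter and reduce as in step 2. Give enzyme to a separate, previously reduced portion to measure background adsorption. Grafting glucosamine first, followed by reduction and periodate oxidation to make new aldehydes, improves recovery while keeping the link covalent.

For your pipecolic acid runs, put the first 2.5 mg of enzyme on the PEI-coated 1.5 mmol/g lot, and set the catalyst dose from its measured units per gram.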